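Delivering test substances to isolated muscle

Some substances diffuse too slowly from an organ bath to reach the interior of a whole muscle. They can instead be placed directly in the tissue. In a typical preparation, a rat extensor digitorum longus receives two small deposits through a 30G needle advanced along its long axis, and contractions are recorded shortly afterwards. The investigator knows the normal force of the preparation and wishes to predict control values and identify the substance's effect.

Predict the vehicle group's maximal specific force as 0.7 times the laboratory's uninjected value. An estimate based on the area occupied by the needle allows a loss of only a few percent and is much too optimistic. A lengthwise track may disable many obliquely arranged fibers, although this explanation is unproven.

Three controls, handled for equal times, locate the loss. Untreated muscles establish normal force, needle-only muscles reveal the cost of puncture, and vehicle muscles reveal any further cost of fluid. With 10 µL of saline per pass, the last two should be similar. The substance is then judged against vehicle.

Make these comparisons at 100–200 Hz, because responses to single pulses or moderate frequencies can appear intact. Standardize the number, length and direction of passes. Where more force is needed, try reducing their number or length before reducing volume.

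The factor 0.7 is provisional and should give way to the locally measured ratio. It may not hold for larger muscles, different needles or paths, greater volumes, or animals allowed to recover.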